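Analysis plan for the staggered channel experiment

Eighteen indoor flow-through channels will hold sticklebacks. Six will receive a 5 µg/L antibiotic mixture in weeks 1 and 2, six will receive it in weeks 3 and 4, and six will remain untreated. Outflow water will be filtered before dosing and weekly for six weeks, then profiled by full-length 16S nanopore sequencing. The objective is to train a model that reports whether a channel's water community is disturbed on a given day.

Each cohort will be labelled week by week according to its divergence from untreated channels sampled that same day. Channels will not automatically stay positive once dosed. Low-dose shifts in water can take two weeks to emerge and can fade within a week of washout, even while skin remains altered, so permanent labels could fill the positive class with control-like water.

One channel per group will be held out. For the remainder, we will calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA for each cohort and date, permuting whole channels. Treated-to-control distances will be compared with control-to-control and baseline distances. R² will be read against its chance average of 1/(n−1), or 0.11 for ten channels.

Pre-dose and control samples will be undisturbed. Sets with clear excess divergence will be disturbed, control-like washout sets will have "no detectable disturbance", and ambiguous sets will be omitted. Exposure history will be stored separately.

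Because evidence for these timings is limited, we will check that held-out scores rise and fall with each cohort's schedule.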